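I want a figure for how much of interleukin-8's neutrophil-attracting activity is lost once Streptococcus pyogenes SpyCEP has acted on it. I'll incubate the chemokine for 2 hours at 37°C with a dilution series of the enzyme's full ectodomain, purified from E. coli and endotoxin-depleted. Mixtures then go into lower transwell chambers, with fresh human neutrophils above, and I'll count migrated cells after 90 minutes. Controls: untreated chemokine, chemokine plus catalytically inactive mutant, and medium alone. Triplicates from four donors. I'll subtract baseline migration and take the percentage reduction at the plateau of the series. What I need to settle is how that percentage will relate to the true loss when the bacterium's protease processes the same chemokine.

Let's separate how fast the enzyme works from what it leaves behind. Our first worry is that an ectodomain made in E. coli might be less active than native SpyCEP, through incomplete folding or maturation, or the lack of a cell wall anchor. Suppose only a tenth is active. We then need ten times as much, which shifts the dilution curve sideways but leaves the plateau where it was. Once all the interleukin-8 is cut, the neutrophils see the same product whichever preparation cut it.

To move the plateau, the recombinant enzyme would have to cut a different bond or leave a resistant fraction. The full ectodomain retains the catalytic and substrate-recognition regions, and the native enzyme is also bacterial, so there is little reason to expect either. We should get the same removal of the 13 C-terminal residues.

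Next, we carry enzyme into the lower chamber, where it or residual contaminants might affect the neutrophils. To mislead us, that effect would have to rival the response to chemokine. Endotoxin depletion makes this unlikely, and the inactive mutant at matching concentrations would expose it. Continued cleavage during migration adds nothing at a plateau where digestion is already complete.

Finally, chemotaxis has a bell-shaped dose response. With a large excess of chemokine, even a weakened product could attract many cells and hide the loss. At an ordinary dose on the rising limb, roughly low nanomolar, that problem is small, although our percentage still describes migration at that dose and is not a fold change in potency.

So we should expect the baseline-subtracted plateau percentage to match, within assay error, the loss when native SpyCEP fully processes the same concentration of interleukin-8, and that loss will probably be large. We can report it as the loss on complete cleavage, stating the chemokine dose. How much chemokine gets cleaved during an infection is a separate question.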